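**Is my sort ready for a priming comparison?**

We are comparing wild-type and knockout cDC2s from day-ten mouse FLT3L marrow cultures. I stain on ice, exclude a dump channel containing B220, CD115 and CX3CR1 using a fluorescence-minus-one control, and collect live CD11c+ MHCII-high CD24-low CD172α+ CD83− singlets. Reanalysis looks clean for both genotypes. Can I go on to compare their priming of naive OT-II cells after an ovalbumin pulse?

**Best answer**

Match the number of viable sorted cells between genotypes, and go ahead with your titration. The time to worry is when FLT3L cultures are sorted on conventional cDC2 markers alone. That gate can be roughly half CD115+ CX3CR1+ precursors, which take up plenty of antigen but barely prime, so a change in their abundance can mimic a functional defect.

Your dump channel already removes them, and selecting CD83− cells gives you immature cDC2s from both genotypes. Keep your sort, include the usual no-antigen wells, and interpret the curves as cDC2 priming.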